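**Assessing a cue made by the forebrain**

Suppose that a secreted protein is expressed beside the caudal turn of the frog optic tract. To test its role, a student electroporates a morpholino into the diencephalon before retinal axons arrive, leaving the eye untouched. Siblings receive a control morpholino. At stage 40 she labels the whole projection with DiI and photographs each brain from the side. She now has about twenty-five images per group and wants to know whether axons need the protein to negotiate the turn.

The primary score should be the tract's width after the turn relative to its width at the turn. Losing a cue can halt many axons at a choice point while their neighbors carry on to the tectum. Those neighbors supply a normal angle and a normal axon front, and the only obvious change may be a thinner tract.

1. Code the images, and locate the turn from landmarks established in controls.
2. Use pilot controls to fix what counts as the tract's edge and how far along it to search.
3. Measure W1 across the tract at the turn, at right angles to its course.
4. Measure W2 at the widest point beyond, entering zero if no axons pass.
5. Compare W2/W1 between groups, including all well-filled brains with innervated tecta. Tally tracts that never reach the turn separately.

Expect control values of about 1. If the morpholino lowers the ratio, confirm that axons end at the turn and inspect both widths, since spreading at the turn also lowers it. Width only approximates axon number, so the ratio cannot be read as the fraction that passed.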